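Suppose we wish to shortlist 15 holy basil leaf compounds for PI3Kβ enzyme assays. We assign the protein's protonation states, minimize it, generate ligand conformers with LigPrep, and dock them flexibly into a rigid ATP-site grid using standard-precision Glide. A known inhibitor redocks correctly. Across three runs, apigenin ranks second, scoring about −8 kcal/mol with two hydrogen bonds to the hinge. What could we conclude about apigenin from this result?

Let's start with what we asked the software to do. We gave it one fixed ATP pocket and asked which compounds fit it well. Recovering the known inhibitor's pose tells us that the grid and preparation are sensible, and three consistent runs tell us that apigenin's rank is unlikely to be an accident of the search.

Now, could that pose fall apart once the protein moves and water competes for the hydrogen bonds? For this to change our decision, the fit would have to rely on something fragile, such as a strained ligand, a mobile side chain or exposed polar contacts. But apigenin is small and nearly flat, with essentially one rotatable bond between its rings. It is anchored at the hinge, whose backbone is among the steadier parts of the site, in a cleft built to hold flat adenine. Closely related flavonoids, such as quercetin, are established ATP-site inhibitors of PI3Ks. Motion and water might shift or flip the pose, but we have little reason to expect them to abolish binding, and simulating them would not settle inhibition as directly as the assay we already plan.

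We might also ask how much the score means. Docking errors can easily reach a couple of kcal/mol, so we cannot convert −8 into an affinity or say that second place beats fifth. That would matter if we were picking a single winner, but it matters little when we are taking fifteen forward.

So we can conclude that apigenin is a plausible ATP-site binder, with a reproducible and chemically reasonable predicted pose, and that it deserves its place on the shortlist. We put it into the PI3Kβ dose–response assay alongside the known inhibitor. Whether it inhibits, and how strongly, will come from that measurement, while any claim of β selectivity would need the other isoforms tested too.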